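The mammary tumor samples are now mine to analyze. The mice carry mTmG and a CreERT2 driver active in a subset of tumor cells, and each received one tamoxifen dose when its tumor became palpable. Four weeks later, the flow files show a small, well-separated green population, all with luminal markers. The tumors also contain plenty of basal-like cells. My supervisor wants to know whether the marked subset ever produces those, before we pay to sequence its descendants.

The labeled cells in a pulse trace are only those descendants whose reporter recombined, and that number can change more than tenfold between Rosa26 alleles. Good separation on my plots shows that GFP is bright. It leaves open whether I sampled enough of the lineage to catch a basal-like branch, and sequencing the same green cells would inherit the gap.

I therefore need tumor-bearing littermates with the driver and either mTmG or R26R-EYFP, dosed alike at similar tumor sizes. For each tumor I want two numbers: labeled cells per live cell, for efficiency, and labeled basal-like cells per labeled cell, for composition. I will compare alleles within litters and repeat over several. I have no evidence yet on which recombines better in these tumors.

Should a basal-like branch appear, I will confirm it with keratin 5 and p63 in sections, rule out labeling without tamoxifen, and make sure basal-like cells were not already expressing the driver when dosed. For now, I can tell my supervisor only that we have not seen the transition and could easily have missed it.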